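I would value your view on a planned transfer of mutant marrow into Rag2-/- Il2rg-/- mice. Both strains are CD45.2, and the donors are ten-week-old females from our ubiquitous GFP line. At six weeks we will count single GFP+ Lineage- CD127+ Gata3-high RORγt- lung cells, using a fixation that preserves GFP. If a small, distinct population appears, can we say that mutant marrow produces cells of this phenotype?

Crediting rare cells to a graft is risky when the recipient could supply identical-looking ones. These hosts can harbour Gata3-high Lineage- CD127+ lung cells without ST2 or CD25, making blocked marrow seem productive. Reports are mixed, so for unlabelled transfers you should check your own untransplanted hosts and require both markers.

For that error to arise, though, host cells must be able to enter the count. Yours requires GFP, which only the donor makes, so the shared CD45 allele is harmless. Your claim also concerns origin and phenotype, and does not assert maturity. Go ahead, and report such cells as donor-derived.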